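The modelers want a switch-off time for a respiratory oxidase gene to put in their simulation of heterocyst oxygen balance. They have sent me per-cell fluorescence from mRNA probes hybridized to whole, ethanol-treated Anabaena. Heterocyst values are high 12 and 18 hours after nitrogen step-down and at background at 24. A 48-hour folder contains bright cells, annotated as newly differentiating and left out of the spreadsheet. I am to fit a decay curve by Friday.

Any decay constant would rest on two assumptions: that the 24-hour zero means no transcript, and that the excluded cells are young. Neither is safe. Heterocysts can pass through a spell of failed labeling around the first day and label again as mature cells by the second. Probably the newly finished envelope keeps probes out for a while. Fitting that drop could make the simulation shut down oxidase production in cells that still depend on it.

So the excluded folder comes first. I will reclassify its cells using only pigment and brightfield images. Reduced pigment alone marks a proheterocyst, and a thick envelope as well marks a mature cell. Then I will tabulate the positive fraction by class and time. Labeled mature cells would rule out a general, permanent switch-off, although they might be just an older subset.

I will not fit an off-then-on curve either. Because the access explanation is unproven, I will request a ribosomal RNA probe control, RT-qPCR on enriched heterocysts, and harvests between 24 and 48 hours. Meanwhile, the modelers should treat the 24-hour abundance as unknown and the switch-off as unestablished.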